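What does counting immune cells have in common with testing tap water?

In the resting mouse abdominal cavity, cells bearing the surface protein CD115 are often scored as macrophages. Some appear to be dendritic cells, so the total runs high. Staining for a second protein, RELMα, helps divide the ambiguous group.

In the Legiolert water test, brown or cloudy wells are scored as Legionella pneumophila. Other bacteria can cause the same change, exaggerating contamination. Species-specific PCR on the wells shows which positives are real.

Each method mistakes a shared trait for a unique one.

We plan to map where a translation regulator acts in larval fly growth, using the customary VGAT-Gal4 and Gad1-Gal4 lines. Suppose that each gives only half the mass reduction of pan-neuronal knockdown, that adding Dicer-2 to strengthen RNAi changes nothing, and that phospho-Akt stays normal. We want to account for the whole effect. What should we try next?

Match the parts:

- **The trait scored** is CD115, a changed well, or Gal4 activity.
- **The assumed owner** is the macrophage, Legionella, or the GABAergic neuron.
- **The other owners** are dendritic cells, other bacteria, or additional neurons, including insulin-producing cells (IPCs).

The two halves need not be the same half. These drivers have distinct patterns that only partly coincide with GABA, and the growth-regulating IPCs fall within VGAT-Gal4 alone. Treating both as weak GABAergic knockdowns could hide a second site.

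Stain the patterns for Ilp2 and GABA, then test Ilp2-Gal4, since normal insulin readouts cannot rule IPCs out. Subtract them from VGAT-Gal4 with Ilp2-LexA and LexAop-Gal80, verify reporter loss, and look for restored mass. If Ilp2-Gal4 gives a partial effect, combine it with Gad1-Gal4. A reduction approaching the pan-neuronal one would support additive contributions from the two populations.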